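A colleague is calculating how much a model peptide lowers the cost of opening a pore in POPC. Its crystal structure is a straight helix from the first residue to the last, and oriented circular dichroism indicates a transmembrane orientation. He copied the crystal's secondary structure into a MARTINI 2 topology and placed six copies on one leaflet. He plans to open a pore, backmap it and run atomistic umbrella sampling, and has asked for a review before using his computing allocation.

Copying a crystal assignment causes trouble when it puts a turn into a peptide that spans the pore as a helix. The resulting hinge can trap U shapes that persist after backmapping and raise the calculated cost. His crystal is helical throughout, so the topology has no such hinge. He should keep it and proceed.

1. Define ξ as the smoothed fraction of slices in a transmembrane cylinder that contain water or phosphates. Use 0.2 nm slices in MARTINI and 0.1 nm slices atomistically, choosing their number so that a flat, bare bilayer gives about 0.2.
2. With the peptides adsorbed, pull to ξ = 0.7 over 50 ns with a force constant of 30,000 kJ/mol, and hold for 5 µs. If no peptide lines the defect, start again with the target raised by 0.025.
3. Continue to ξ = 1 in increments of roughly 0.1, spending 500 ns at each.
4. Take windows every 0.05 up to 0.7 and every 0.025 above it. Equilibrate each for 500 ns, then backmap.
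5. Sample each atomistic window for about 50 ns, using 5,000 kJ/mol up to 0.7 and 10,000 kJ/mol above. Drop the first 10 ns and combine the windows by weighted histogram analysis.
6. Carry out the entire preparation for three replicas and for a membrane without peptide. The difference from that control answers his question.

The ordinary checks still apply, because a steady profile does not establish equilibrium. He should count peptide conformations in the pore before and after backmapping, confirm that tilt angles settle, and see whether the profile flattens where lining starts. This protocol has had mixed results across laboratories and may not work for every system, so he should also compare the simulated orientations with his spectra. Nothing in his setup calls for rebuilding.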